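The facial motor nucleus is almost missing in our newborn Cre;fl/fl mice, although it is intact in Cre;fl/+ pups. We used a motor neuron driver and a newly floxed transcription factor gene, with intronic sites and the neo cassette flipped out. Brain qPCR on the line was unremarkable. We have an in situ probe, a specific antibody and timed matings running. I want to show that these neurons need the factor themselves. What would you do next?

Examine Cre-negative fl/fl animals first, alongside wild types and your two groups. Count facial neurons at birth, and detect RNA and protein on adjacent embryonic sections before the neurons disappear. The insertions alone can nearly abolish protein everywhere despite reassuring qPCR, producing exactly your result. If protein and nucleus are normal without Cre, a requirement in the recombined lineage is supported. If they are reduced, assign only the additional loss to deletion. If both are missing, the nucleus needs the gene, but showing where requires a sound allele or tissue-specific rescue.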